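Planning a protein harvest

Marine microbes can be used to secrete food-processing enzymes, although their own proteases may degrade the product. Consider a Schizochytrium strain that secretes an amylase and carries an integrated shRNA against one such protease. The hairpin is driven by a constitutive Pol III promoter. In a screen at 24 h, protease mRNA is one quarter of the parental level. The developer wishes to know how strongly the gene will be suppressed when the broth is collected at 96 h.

The screening value should be reduced before it is applied to the harvest. In Schizochytrium, shRNA silencing diminishes as a culture grows older, even where the promoter's native transcript remains constant. Slow growth cannot be relied on to preserve it, and stability through subculturing shows only that cultures of equal age behave alike.

First, establish whether the strain has an RNA-dependent RNA polymerase (RdRP), an enzyme that amplifies silencing. This host has none of its own, which is a plausible but unproven cause of the decline. Unless one has been introduced, expect fading.

Second, obtain a time course if possible. Sample three independent transformants and the parent near 24, 60 and 96 h. At each time, calculate K(t) = 1 − R_shRNA(t)/R_parent(t), where R is normalised transcript abundance.

Third, when only the early value exists, discount it by the benefit an RdRP provides at 96 h, which is on the order of 20%. For moderate or strong knockdown, begin with K(96) ≈ K(24) − 0.20. If the benefit is read as relative, use K(24)/1.2, which also keeps weak knockdowns above zero. The protease's 75% becomes about 55–63%, so its transcript may be at least half again as abundant as the screen suggests.

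Fourth, label the result as an estimate and explore losses of 5–35 points, here a final knockdown of 40–70%. These limits are a matter of judgement. Any process model should allow protease production to recover with time. If the preferred harvest day changes within the range, a late measurement is needed.

Fifth, where lasting suppression is essential, compare the construct with and without an added RdRP throughout the run. Tune its depth by pairing several promoter strengths with several target positions, expecting promoters to give the wider spread, and rank the candidates during production.

The evidence for the discount is narrow and indirect, and some constructs stay strong well into a run. The number should not be applied to other species, RdRP-bearing strains or CRISPR interference without a time course.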